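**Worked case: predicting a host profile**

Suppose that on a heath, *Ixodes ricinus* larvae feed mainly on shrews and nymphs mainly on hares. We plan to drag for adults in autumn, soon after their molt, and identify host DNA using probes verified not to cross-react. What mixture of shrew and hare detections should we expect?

Confusion between the species is unlikely with verified probes. However, the method samples a lasting trace after two successive inputs, and such traces can preserve the earlier one. In PET cell tracking, metal released by dead cells lodges in bone and is mistaken for cells still present.

Shrew DNA could similarly remain after its meal is finished, giving shrews undeserved credit for feeding nymphs.

Expect many blanks, some hares and possibly many shrews. In laboratory-fed adults, larval host DNA can withstand both molts and appear about as often as the later host's, especially soon after molting. Shrew alone needn't mean a nymphal meal, and shrew with hare may be two true meals. Leave every detection's stage open. Because other laboratories get mixed results, check by comparing adults with questing nymphs and with nymphs removed from shrews and hares.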